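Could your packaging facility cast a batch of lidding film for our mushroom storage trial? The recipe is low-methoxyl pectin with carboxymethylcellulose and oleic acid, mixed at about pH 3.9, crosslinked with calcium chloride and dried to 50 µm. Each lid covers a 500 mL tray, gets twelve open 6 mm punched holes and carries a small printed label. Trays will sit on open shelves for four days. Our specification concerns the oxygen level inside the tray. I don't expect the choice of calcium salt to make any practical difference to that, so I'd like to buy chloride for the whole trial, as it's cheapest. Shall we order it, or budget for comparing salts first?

The calcium salt could plausibly change how the pectin crosslinks, since salts differ in solubility and their anions can shift the pH, which matters around 3.9. That could alter the film's permeability, so I need to know how much of the tray's oxygen actually passes through the film.

Twelve 6 mm holes give about 3.4 square centimetres of open area. Diffusion through them in still air should provide an exchange equivalent to several litres an hour. If a tray holds 150 to 200 g of mushrooms consuming a few tens of millilitres of oxygen an hour at room temperature, the inside should sit within roughly one percentage point of ambient. Transfer through the film itself would be tiny by comparison, even if a different salt changed it severalfold.

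The mushrooms will also release water and some heat for four days, and their respiration may rise as the caps open. A damp pectin and carboxymethylcellulose lid will swell and soften, and chloride may encourage moisture uptake. Could that close the holes? Swelling or condensation can block microperforations, but a 50 µm film is very unlikely to seal a 6 mm opening. Sagging or tearing would leave the tray ventilated, and even doubled respiration would lower oxygen only slightly. A small label or a cap pressed against the lid might cover a hole or two, leaving plenty, while open shelves keep the surrounding air from becoming depleted.

I am confident that the holes will set the oxygen level, keeping it close to that of room air whichever salt you use. Go ahead and order calcium chloride for the whole trial, with no budget for a salt comparison.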